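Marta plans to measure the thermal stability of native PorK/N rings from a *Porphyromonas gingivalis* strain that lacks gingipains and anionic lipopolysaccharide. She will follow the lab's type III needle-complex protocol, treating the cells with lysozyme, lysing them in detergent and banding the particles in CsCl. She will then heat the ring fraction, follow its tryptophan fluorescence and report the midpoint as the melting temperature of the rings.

Move the lysozyme to after lysis, and add a wash. In this strain, Marta's protocol leaves the rings swamped by OmpA-like proteins, which would contribute to her melting curve. She should lyse in 1% dodecyl maltoside (DDM), clarify, and spin the supernatant at 142,000 × g for 40 min. Next she should digest the resuspended pellet with 0.5 mg/mL lysozyme in buffered 1% DDM, 500 mM NaCl and 5 mM EDTA for 15 min at 37 °C, then pellet again before the gradient. PorK/N then dominates its fraction, and that is the sample to heat.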